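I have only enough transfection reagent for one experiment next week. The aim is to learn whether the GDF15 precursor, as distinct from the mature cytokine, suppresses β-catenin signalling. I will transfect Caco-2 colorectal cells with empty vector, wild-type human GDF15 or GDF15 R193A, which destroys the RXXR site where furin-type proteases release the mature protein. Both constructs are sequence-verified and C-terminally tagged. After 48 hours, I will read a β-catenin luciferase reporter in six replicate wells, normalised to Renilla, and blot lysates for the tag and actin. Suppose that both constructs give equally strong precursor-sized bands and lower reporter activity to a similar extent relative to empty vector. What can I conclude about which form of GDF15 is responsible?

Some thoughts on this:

The comparison rests on R193A producing no mature GDF15, so the first question is whether your blot would show that. A lysate blot works well for proteins that stay in the cell, but mature GDF15 is secreted. Lysates mainly contain precursor still moving through the secretory pathway, and can look alike whether or not some is being cleaved and released. Equally strong precursor bands would therefore show comparable expression, while saying little about what has accumulated in the medium over 48 hours.

Could the mutant still yield mature protein? Losing that arginine should greatly reduce furin-type cleavage, but neighbouring basic residues remain, and other proteases, including matrix metalloproteinases, can process GDF15. If the response saturates at a low concentration, even modest residual cleavage could suppress the reporter as much as wild type does. Your result would then look identical whether the precursor or the mature form was active. The mature cytokine's established receptor, GFRAL, is largely confined to the hindbrain, which makes the second explanation less likely in Caco-2, but does not exclude another route.

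Two other concerns carry less weight. Any endogenous GDF15 is also present in the empty-vector wells, so it would not by itself explain the difference. Unequal transfection is reasonably covered by Renilla, six replicate wells and the matched bands.

As it stands, you could conclude that overexpressed GDF15 lowers reporter activity without needing an intact furin site, but I am confident that you could not assign the effect to the precursor. Two additions need no extra transfection reagent. Save and concentrate the medium, then blot it for the C-terminal tag under reducing conditions, looking for the mature band at roughly 13 kDa plus the tag. Also treat some of your empty-vector wells with a generous dose of recombinant mature GDF15. If that band appears with wild type but not R193A, and the added cytokine does nothing, you will have good evidence that the precursor is responsible.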